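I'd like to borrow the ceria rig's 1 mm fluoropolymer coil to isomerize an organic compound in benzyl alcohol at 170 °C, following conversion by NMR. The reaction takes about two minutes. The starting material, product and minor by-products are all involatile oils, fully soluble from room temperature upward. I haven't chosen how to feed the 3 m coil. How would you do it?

You might worry about the solvent boiling, but 170 °C is comfortably below benzyl alcohol's 205 °C.

A hot organic reaction in a thin tube does bring blockage to mind. Our ceria mixture plugs that coil unless we co-feed water, which we allow to boil because the steam seems to keep the droplets travelling. But a plug has to be built from something, and that reaction precipitates an oxide. Everything in yours stays dissolved, even on cooling, so there is nothing to clear.

Pump it as a single solution. The coil holds about 2.4 mL, so start at 1.2 mL/min for two minutes' residence, and sample after three coil volumes have passed.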